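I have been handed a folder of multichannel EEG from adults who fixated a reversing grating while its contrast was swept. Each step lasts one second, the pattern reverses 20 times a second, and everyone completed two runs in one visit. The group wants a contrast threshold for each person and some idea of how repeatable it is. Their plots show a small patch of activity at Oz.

My thresholds will depend on where the response sinks into noise, so I should choose the reference by signal relative to noise. My habit is the whole-head average, which preserves amplitude. But it also preserves most of the background shared by posterior electrodes, and it can bring in jaw and movement artifacts. Oz's neighbors carry much of that background and less of the response. Subtracting them should cost me microvolts but may buy higher z-scores and steadier thresholds.

First I'll repair bad channels, since one would weigh heavily in a small reference, and confirm the compact peak on an average-referenced map.

Then comes the main change: I'll subtract the mean of Oz, O1, O2, POz and Iz from every channel. Does including Oz hurt? It becomes 0.8 × (Oz − mean of its four neighbors), an approximate Laplacian, and the 0.8 cancels in z. So it does no harm.

I'll average trial waveforms at each step, take the Fourier amplitude at 20 Hz, and calculate z = (amplitude − noise mean) / noise standard deviation, using the bins at 13–18 and 22–27 Hz.

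For each person and condition, I'll keep the one electrode with the highest mean z over the more visible half of the sweep. I mustn't pool the five cluster waveforms, which now sum to zero. Going from high to low contrast, the threshold is the last nonsignificant step with at least three of its four predecessors above z = 2.33.

I don't know how large the gain will be here, so I'll rerun everything with the whole-head average and compare z-scores, failed estimates and ICC(3,1) between runs, bootstrapping participants for intervals on the differences. Mostly independent channel noise could erase the advantage. My report should also say that stability across days and agreement with perception need their own tests.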